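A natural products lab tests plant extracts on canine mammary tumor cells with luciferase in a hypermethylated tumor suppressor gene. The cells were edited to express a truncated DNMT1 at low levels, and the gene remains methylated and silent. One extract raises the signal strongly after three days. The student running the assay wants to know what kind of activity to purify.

**1. Must the extract contain a demethylating compound?**

No. When DNMT1 is both depleted and truncated, inhibitors of EZH2, EED or class I HDACs can lift a reporter about tenfold or more without removing methylation. The protein probably still copies methyl marks but has lost much of its ability to assemble repressors. Silence before treatment would hide that weakness.

**2. Which measurement should guide purification?**

Bisulfite-sequence the promoter from extract-treated and vehicle-treated cells. Methylation loss supports pursuing a hypomethylating agent. If methylation persists, suspect a chromatin-directed activity, and check promoter ChIP for increased H3K27ac or decreased H3K27me3. Confirm by qPCR that other methylated genes respond too.

**3. How can the student tell whether these dog cells behave this way?**

She has to test them, since the evidence comes from one human background. She should give edited and parental cells separate 72-hour dose series of decitabine, tazemetostat and mocetinostat, and calculate treated over vehicle signal for each line. Strong responses to the last two mainly in edited cells, with methylation preserved, would indicate priming.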